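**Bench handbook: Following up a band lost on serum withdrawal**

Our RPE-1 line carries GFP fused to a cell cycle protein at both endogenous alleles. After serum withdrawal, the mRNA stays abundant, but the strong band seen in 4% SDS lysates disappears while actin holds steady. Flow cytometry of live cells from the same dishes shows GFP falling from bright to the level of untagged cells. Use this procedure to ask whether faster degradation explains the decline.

1. Accept the decline and keep the standard buffer. Comparing lysis with and without 300 mM NaCl is useful when a missing band could reflect incomplete extraction. Here the fluorescence also disappears in intact cells, which undergo no extraction, so poor recovery cannot explain the drop.
2. Sample at intervals after withdrawal and choose a time when the band is falling but still measurable. A chase needs a visible starting signal.
3. Add cycloheximide to starved and fed cultures at that time and collect a series of lysates. Compare unsaturated bands with each culture's starting value, because the initial amounts differ.
4. Treat parallel dishes with MG132 or vehicle to test whether the loss requires the proteasome.
5. Blot for a short-lived protein such as MYC to verify drug activity. End treatments while cells are healthy, since dying cells lose proteins nonspecifically.
6. Read the assays together. Faster decay with rescue by MG132 supports increased degradation. Unchanged decay suggests reduced synthesis, which needs direct measurement to confirm.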